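A small head, enlarged to fit a brain template, ends up with an oversized striatum. Dopamine transporter scoring then averages a fixed number of its brightest voxels, catches only the core, and overstates binding. Any score fed by incidental anatomy can make one group look better supplied than it is.

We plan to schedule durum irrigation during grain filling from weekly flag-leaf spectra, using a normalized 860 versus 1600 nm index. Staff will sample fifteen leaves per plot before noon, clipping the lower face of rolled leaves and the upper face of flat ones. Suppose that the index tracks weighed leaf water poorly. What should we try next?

The sample's shape determines which surface is read, so surface effects will accumulate in particular groups. Face acts as head size does, inflating scores in plots with many rolled leaves and delaying their watering. Unlike the brain score, this one has no established correction formula.

Wheat's lower face reflects more near-infrared and less at 1600 nm, probably through structure or composition. It thus reads wetter, whatever the strong water bands suggest about the upper face.

1. Scan both faces of leaves from wet and dry plots.
2. Test for face, watering and their interaction, keeping readings paired.
3. Fix one face, or use PROSPECT-fitted water thickness, which shows no detectable face bias.
4. Recheck against (fresh mass − dry mass)/area.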